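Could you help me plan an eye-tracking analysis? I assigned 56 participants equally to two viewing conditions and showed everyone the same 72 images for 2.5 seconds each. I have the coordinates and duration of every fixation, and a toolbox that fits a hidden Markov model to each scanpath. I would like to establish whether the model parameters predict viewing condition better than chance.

The natural first attempt is to fit the models once, cross-validate a classifier and permute the labels. However, fitting starts from random values, and with scanpaths this short another seed can turn a convincing p-value into an unremarkable one. Averaging over images doesn't reliably prevent that, and permutation cannot detect it, since the fits never change. I would proceed as follows.

1. Commit to ten or more seeds now. Under each, refit all the models with the same number of states and the same rule for ordering them.

2. Reduce the parameters to their first principal component, since each classifier has only 56 scanpaths. Admit further components only through nested cross-validation.

3. Cross-validate a linear discriminant for every image and seed. Estimate scaling, components and classifier within training folds, and never scale the conditions separately.

4. Reassign condition labels among participants about 2,000 times, repeating step 3 with identical shuffles for all seeds. Shuffled accuracy much above 50% calls for a search for leakage, which extra features amplify.

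5. Publish each seed's mean and median accuracy, empirical chance level and p-value, without singling out the best. The median may be steadier, but it needs its own permutation distribution, which can center above 50%.

6. For one overall test, average accuracy across images and seeds and calculate p = (1 + b)/(1 + B), where b of the B shuffled averages equal or exceed yours. This extension is reasonable but unvalidated, so keep the individual results beside it. Add seeds until the between-seed standard deviation divided by √(number of seeds) is small against your margin over chance.

7. Compare fixation counts and durations too, because gaze can differ even when classification is weak.

Describe significance that comes and goes with the seed as fragile. Consistent significance establishes computational stability only.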